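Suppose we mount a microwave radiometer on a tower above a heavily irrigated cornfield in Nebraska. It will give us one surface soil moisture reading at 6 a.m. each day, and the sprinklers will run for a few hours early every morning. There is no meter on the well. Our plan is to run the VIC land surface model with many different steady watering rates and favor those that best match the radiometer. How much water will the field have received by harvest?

Expect that plan to come out about half too high. In VIC simulations of such cropland, morning watering leaves wetter soil at six than equal water spread around the clock, so a steady rate needs extra water to match. Your weekly correlation will still look excellent. Results differ between labs, so run one total through your own model both ways and compare mean 6 a.m. moisture. Divide the gap by the moisture gained per extra millimeter in a third, wetter run. If you can tolerate that many millimeters of error, keep the steady rate. Otherwise, give every run the sprinklers' real hours.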